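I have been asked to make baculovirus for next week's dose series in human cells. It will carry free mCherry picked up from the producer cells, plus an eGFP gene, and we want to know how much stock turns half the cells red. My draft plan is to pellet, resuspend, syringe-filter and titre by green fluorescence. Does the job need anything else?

The mCherry is passively loaded, and that changes where my filter belongs. Filtering this kind of concentrate cuts protein delivery severely while the eGFP titre hardly moves, so I would approve a poor stock and overestimate the dose we need. I need both colours to judge my handling, with red measured by flow cytometry at 4–8 hours and green at 24. I will move the 0.45 µm PVDF filter to the dilute supernatant, work aseptically from there, and make the dose series from unfiltered concentrate.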